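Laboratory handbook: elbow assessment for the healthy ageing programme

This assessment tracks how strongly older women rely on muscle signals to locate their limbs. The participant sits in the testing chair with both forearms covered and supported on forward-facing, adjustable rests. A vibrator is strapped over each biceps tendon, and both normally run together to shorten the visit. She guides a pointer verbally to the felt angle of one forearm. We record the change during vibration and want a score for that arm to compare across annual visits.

1. Turn the unjudged forearm about 90° outward at the same elevation for routine scoring, and record its posture. This matters most. With parallel forearms, vibrating the second biceps can remove about a fifth of the illusion, or 2–3°, probably because the brain compares aligned arms. A supposed single-arm score then reflects both. Rotation largely removes this influence, so do not treat scores from the two postures as interchangeable.

2. Validate the arrangement first, because the supporting evidence is sparse and comes from young men's right arms. Test parallel and outward postures with the second vibrator on and off, always stimulating the judged arm. Give at least three trials of each, randomised to spread order effects.

3. Begin every trial with a three-second bilateral flexor contraction at the test angle, using 30–50% effort. Earlier activity otherwise alters spindle responses.

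4. Record a baseline, then vibrate for 30 seconds at 70–80 Hz and about 1 mm. Record again during vibration so that exposure is consistent.

5. Confirm baseline recovery before the next trial. Half a minute of rest can leave most of the illusion in place.

6. Score baseline minus vibrated angle above horizontal, so that extension is positive. For validation, subtract each woman's two-vibrator score from her one-vibrator score in each posture. Test for a larger parallel reduction using the repeated-measures posture-by-vibration interaction. Base recruitment on a 2° effect and pilot variability in the paired differences.

7. Score the second arm itself under vibration in both postures. Matching illusions, typically near 10°, suggest that its signal still arrives after rotation.

8. Confirm the influence by withdrawing it. Take a judgement with both parallel arms vibrating, stop or continue the second vibrator for 30 seconds, and take another. Expect roughly 3° more extension with stopping than with continuing, which accounts for drift.

9. Revalidate after any change of procedure. The effect of partial rotation is unknown, and these sizes may not transfer to other muscles, shorter vibration, or uncovered or moving arms.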